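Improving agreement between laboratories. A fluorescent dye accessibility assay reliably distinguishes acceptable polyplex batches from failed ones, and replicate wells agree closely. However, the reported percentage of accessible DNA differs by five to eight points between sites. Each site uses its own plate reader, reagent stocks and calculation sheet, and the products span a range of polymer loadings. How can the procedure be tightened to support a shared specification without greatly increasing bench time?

I would standardise the controls and calculation first. Tight replicates point to systematic differences between sites, so extra wells won't help.

1. Issue one locked spreadsheet. Calculate accessibility as 100 × (sample minus polymer/dye blank)/(free DNA minus dye blank). Run one raw dataset through the existing sheets first to see how much disagreement is arithmetic.
2. Match DNA-free blanks to each polymer loading. Some polymers quench the dye itself, so a site using a dye-only blank would subtract too much and understate accessibility. If a one-off check shows no effect across your products and loadings, use a single dye blank.
3. Share one DNA reference, matched to the samples in concentration and form, because errors in the 100% control shift every result.
4. Fix the dye-to-DNA ratio, buffer, addition order, temperature and incubation time. Dye competes with polymer, so these affect accessibility itself.
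5. Specify the plate type and wavelengths, and confirm linearity on each reader rather than copying gain settings.
6. Include a stable shared control near the specification limit on every plate.

Then have each site test split samples at low, middle and high loading on three days, using both shared and local reagents. A gap that disappears with shared reagents implicates the stocks, while one that persists suggests readers or handling.

Set the specification from the remaining variation, with product-specific limits if loading matters. If agreement remains inadequate, refer borderline batches to one site. Routine testing gains only a few wells.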